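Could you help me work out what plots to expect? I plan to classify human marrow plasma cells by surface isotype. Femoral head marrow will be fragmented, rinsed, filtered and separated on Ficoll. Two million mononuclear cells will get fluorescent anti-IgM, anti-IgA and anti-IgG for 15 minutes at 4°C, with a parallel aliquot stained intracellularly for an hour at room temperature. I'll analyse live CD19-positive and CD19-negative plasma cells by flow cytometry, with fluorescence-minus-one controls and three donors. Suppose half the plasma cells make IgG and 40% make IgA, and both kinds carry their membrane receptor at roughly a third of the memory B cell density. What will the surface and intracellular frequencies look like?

You should see about the same frequencies by both methods: roughly 50% IgG and 40% IgA, with the remainder mostly IgM. Intracellular staining will give very bright, well-separated populations because the cells are packed with antibody. Surface staining will be dimmer, about half a log below the corresponding memory B cells.

Could a brief, cold stain miss membrane IgG and make those cells look negative? It would have to label very inefficiently. Titrated antibodies bind substantially within 15 minutes at 4°C, and the cold limits receptor internalisation. Memory B cells typically sit one to two logs above background under these conditions, so a threefold reduction still leaves a detectable signal. The IgG memory cells in the same tube will also show that the reagent works.

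The straightforward expectation therefore holds. Surface IgG versus IgA plots should show two distinct single-positive populations near 50% and 40%, perhaps a few points lower where dim tails cross your fluorescence-minus-one gates. In both the CD19-positive and CD19-negative subsets, surface frequencies should track intracellular ones.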